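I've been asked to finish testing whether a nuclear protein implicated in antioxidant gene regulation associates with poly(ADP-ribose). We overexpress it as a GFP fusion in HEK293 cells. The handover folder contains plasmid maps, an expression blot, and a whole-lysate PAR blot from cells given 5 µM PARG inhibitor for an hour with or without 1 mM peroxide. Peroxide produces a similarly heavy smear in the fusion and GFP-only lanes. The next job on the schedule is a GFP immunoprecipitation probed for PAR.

Smears like these arise when peroxide damages DNA, PARP enzymes build polymer in response, and the inhibitor keeps PARG from removing it. That polymer is all an immunoprecipitation has to work with. Trouble comes when the overexpressed protein suppresses its production, as CHD6 does. An empty lane then says little about binding, and I would have to offer the protein biotin-PAR on beads.

The antioxidant connection makes that worth considering, but the folder already answers it. Our fusion leaves induction as strong as GFP alone does, under the treatment I'll be using. I'll go ahead as scheduled.

1. I'll express the fusion, GFP alone, and the known binder GFP-CHD4 in separate dishes, keeping the DNA amounts and timing used for the existing blot.
2. I'll treat for one hour with 5 µM PARG inhibitor, with or without 1 mM peroxide.
3. I'll lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT. Protease, PARP and PARG inhibitors will protect the protein and keep PAR from being made or lost in the tube.
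4. After brief sonication and clarification, I'll save inputs and rotate equal amounts of extract with anti-GFP beads for about two hours at 4°C.
5. I'll wash in lysis buffer, elute in hot SDS sample buffer, and probe inputs and eluates for both PAR and GFP.

PAR recovered with the fusion but not with GFP alone will support association. If the fusion precipitates well without PAR, while its input is rich in polymer and CHD4 works, I can report no detectable association under these conditions. A positive could reflect a bridging partner or PAR attached to the protein itself, so I'll reserve any claim of direct binding for work with purified protein.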